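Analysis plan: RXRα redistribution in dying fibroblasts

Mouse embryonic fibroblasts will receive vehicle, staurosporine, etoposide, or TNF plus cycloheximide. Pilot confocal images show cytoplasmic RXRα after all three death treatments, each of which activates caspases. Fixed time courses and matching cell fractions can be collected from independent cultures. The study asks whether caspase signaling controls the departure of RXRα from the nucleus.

The primary analysis will compare RXRα with its paralog RXRβ within each treatment, once RXRβ is confirmed to be nuclear at rest. Shared caspase activation cannot establish regulation, because dying cells may also release proteins nonspecifically. A caspase inhibitor could suppress either kind of release.

Both receptors will be imaged in every arm, using the same labeling method and time points, including times before rupture. The outcome is C/(C+N), where C and N are integrated cytoplasmic and nuclear intensities after background subtraction. Changes will be assessed against variation among vehicle replicates and verified by fractionating the endogenous proteins.

Movement of RXRα alone will be reported as selective relative to RXRβ. Movement of both will be reported as not specific to RXRα. An arm without usable RXRβ data will be marked as untested, and no arm will inherit another's classification.

Selective arms will proceed to inhibitor and genetic tests, with cocktail ingredients first examined singly. One paralog cannot reveal why joint release occurs, so any claim of leakage will require an inert nuclear reporter.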